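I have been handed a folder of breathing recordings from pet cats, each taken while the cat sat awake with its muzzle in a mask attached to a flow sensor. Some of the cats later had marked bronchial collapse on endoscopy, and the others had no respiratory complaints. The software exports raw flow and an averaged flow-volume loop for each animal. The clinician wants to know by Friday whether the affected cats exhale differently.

A quick comparison of loop concavity could call these cats normal when they are not. Dogs with severe collapse can empty most of a breath rapidly and then trickle out the remainder, with no scooping. If cats do likewise, most of their expiratory time will be squeezed into the last sliver of the loop.

So I need the raw flow, on its original time axis. I will take five to ten steady breaths per cat, verify zero flow, and end each expiration at the next sustained inspiration. Then I will time the stretch from the post-peak drop below 25% of peak flow to that endpoint and divide by expiratory time, Te. I will also plot the volume left to exhale, V(t), and compute 100 × ∫V(t)dt / (tidal volume × Te). Even flow gives 50%, and early emptying lowers it.

Before comparing the cats' medians, I must exclude mask leaks and resting pauses. I cannot assume that canine cutoffs transfer, so I will check both measures against endoscopy graded blind to the traces.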